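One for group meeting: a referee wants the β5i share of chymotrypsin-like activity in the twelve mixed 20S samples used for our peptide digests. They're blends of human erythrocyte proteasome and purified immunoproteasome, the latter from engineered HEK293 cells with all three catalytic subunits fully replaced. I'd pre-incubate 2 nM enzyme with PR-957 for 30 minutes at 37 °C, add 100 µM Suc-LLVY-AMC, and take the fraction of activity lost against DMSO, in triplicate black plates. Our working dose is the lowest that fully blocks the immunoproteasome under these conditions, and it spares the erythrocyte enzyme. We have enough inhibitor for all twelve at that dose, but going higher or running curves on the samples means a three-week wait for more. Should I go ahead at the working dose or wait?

The fraction lost will equal the β5i share if the dose silences β5i and leaves constitutive β5 alone. PR-957 is only selective within a window, but our dose already meets both requirements under these conditions. Could the blends behave differently from the pure enzymes? The inhibitor is covalent, so time and depletion matter. However, the pre-incubation is unchanged, and a blend at 2 nM total contains no more β5i than pure immunoproteasome at that concentration. The erythrocyte enzyme is spared, so it should not be a meaningful sink either.

I would worry about intermediate proteasomes in a tissue preparation, where mixed subunit compositions might not match my standards. Here the immunoproteasome has all three catalytic subunits replaced, and assembled 20S particles do not swap subunits on mixing. The samples therefore contain the same two enzymes on which the dose was established.

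Suc-LLVY-AMC is not perfectly specific, and β1i can contribute a little cleavage. But β5-type sites dominate its hydrolysis, and full inhibition of the immunoproteasome leaves no resistant activity to misassign to the erythrocyte enzyme. The two enzymes also turn over this substrate at different rates, which would matter if I were claiming molar proportions. The referee asked for a share of activity, which is what I would be measuring.

What would waiting buy me? A higher dose cannot improve on complete inhibition, and it risks inhibiting constitutive β5 and inflating the answer. Curves on each blend would mostly relocate a window I have already found.

I am confident the assay answers the question as designed. I'll go ahead with all twelve at the working dose and report the fraction lost against DMSO as the β5i share of Suc-LLVY-AMC hydrolysis.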